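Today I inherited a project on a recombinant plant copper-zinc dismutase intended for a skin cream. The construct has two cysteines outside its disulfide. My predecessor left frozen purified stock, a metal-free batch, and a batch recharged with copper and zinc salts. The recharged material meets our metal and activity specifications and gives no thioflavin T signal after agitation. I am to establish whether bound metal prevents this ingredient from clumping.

Those two cysteines have been exposed to copper salt, which can catalyze irreversible oxidation. Our specifications would miss that, so the recharged batch might be a chemically different protein. The frozen stock matters most, because it got its metals inside cells.

First, I will reserve that stock and measure its copper and zinc, since I cannot assume its sites are full.

Second, I will count thiols in all three batches. The mixture is 0.5 mg/ml protein, 1% SDS and 3 mM freshly made 5 kDa maleimide-PEG at pH 7. After three hours at 37 °C, SDS-PAGE should show one upward step per labeled cysteine. I will judge losses against the stock, because buried cysteines may react only partly. A mutant without free cysteines should show no shift.

Third, any loss calls for intact mass spectrometry, where an extra 32 or 48 Da points to added oxygen. Reducing a sample, clearing the reductant and repeating the labeling will tell me whether the thiols can be recovered.

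Fourth, I need a stress that actually aggregates the stock. Human SOD1 responds to shaking with a Teflon bead at 37 °C in either 0.1 M TCEP at pH 7 or 1 M guanidine at pH 3, usually after 10 to 35 hours. I will pilot those conditions on our enzyme, then challenge the recharged batch both as it is and after removing its metals again.

Finally, I will credit bound metal only if the thiols remain and removal restores clumping. Any other outcome means reporting stock versus metal-free protein, with real occupancies.

Finding oxidation would not prove it stops aggregation, since even the human evidence is correlational. Meanwhile, my report will say only that fluorescence did not rise over the time tested, and that binding and chemical modification remain possible explanations.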